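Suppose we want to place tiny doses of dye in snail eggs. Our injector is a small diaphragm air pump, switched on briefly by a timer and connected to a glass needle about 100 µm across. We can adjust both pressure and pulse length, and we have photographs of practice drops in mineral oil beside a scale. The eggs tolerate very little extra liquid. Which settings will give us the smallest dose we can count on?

Turn the pressure all the way up, and control the dose with pulses of 10 ms or less. You may feel that a gentle push ought to give less liquid. But nothing leaves the needle until the pump has spun up and overcome the capillary pressure at the tip. A strong drive gets there promptly every time. A weak one fires erratically until you lengthen the pulse, and by then your smallest dependable drop is about twice as big.

So begin at 10 ms with the bare needle. Make several drops, measure their diameters, and calculate V = πd³/6. Take off 1–2 ms and repeat. When shots fail or the scatter jumps, return to the last steady setting and confirm it with fresh drops. Think in terms of a few tens of nanoliters.

That explanation is likely rather than proven, and the sizes rest on limited experience, so calibrate your own needle with your own dye. Remember also that an egg can push back, which calls for its own check of pressure and duration.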